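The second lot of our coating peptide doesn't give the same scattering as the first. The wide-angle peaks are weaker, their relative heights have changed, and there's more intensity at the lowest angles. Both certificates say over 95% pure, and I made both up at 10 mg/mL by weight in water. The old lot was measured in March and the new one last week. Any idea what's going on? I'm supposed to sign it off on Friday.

My best guess is that the new lot is more aggregated, which would raise the low-angle intensity and change the peak ratios. A concentration difference alone would scale the peptide signal evenly. I wouldn't sign or reject it on these two measurements.

1. The lots may differ in counterion, salt or residual acid, which shifts pH and assembly in unbuffered water. Measure both pH values and compare them in the same buffer.
2. The true concentrations may differ. HPLC purity ignores water and counterions, and net peptide is often only 60 to 90% of the weight. Match them by UV absorbance if the peptide allows, or by HPLC peak area.
3. Sample history may differ, including standing time, mixing and settling. Prepare and load both identically.
4. The instrument or background may have changed since March. Use one session, one cell and a fresh blank.

Today, ask the supplier for net peptide content and counterion data, and book LC-MS to confirm identity. Then run fresh, matched preparations of both lots side by side, ideally in duplicate, and coat a few surfaces with each for your usual performance test.

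If the scattering and coatings match, sign it off. If only the coatings match, release it with the difference documented, provided scattering isn't a specification. If the coatings differ or you can't test by Friday, hold the lot.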